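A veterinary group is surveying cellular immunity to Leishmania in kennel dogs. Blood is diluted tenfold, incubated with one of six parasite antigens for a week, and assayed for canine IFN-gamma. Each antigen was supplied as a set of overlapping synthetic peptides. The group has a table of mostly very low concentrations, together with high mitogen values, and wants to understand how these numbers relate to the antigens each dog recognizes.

Start from what fills the well with cytokine. The final concentration is roughly the number of responding cells multiplied by their secretion rate, summed over time. Specific cells are initially rare, so a large day-7 signal requires them to multiply and keep secreting. Both depend on continued stimulation.

Now suppose the antigen disappears early, as short peptides probably do among blood proteases. The later, larger terms of the sum vanish, even in a dog that recognizes the antigen. An overnight assay needs only the first term, and a mitogen says nothing about peptide survival.

It follows that the antigen must last as the culture proceeds, and intact protein appears to last longer. Mix 100 µL of low-endotoxin recombinant protein at 10 µg/mL with 100 µL of 1:5 blood, piloting this small volume first. Culture for seven days and subtract each dog's background. Reserve peptides for overnight tests or isolated mononuclear cells.

This reasoning rests on thin, inconsistent human evidence. Test it with a known antigen in both formats, overnight and at seven days, in exposed and unexposed dogs.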